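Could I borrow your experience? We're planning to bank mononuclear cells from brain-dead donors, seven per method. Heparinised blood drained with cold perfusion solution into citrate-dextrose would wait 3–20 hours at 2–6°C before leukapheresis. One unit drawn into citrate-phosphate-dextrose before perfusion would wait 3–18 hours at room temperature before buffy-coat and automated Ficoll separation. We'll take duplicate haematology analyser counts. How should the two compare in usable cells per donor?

Leukapheresis should give far more usable cells per donor, roughly five to ten times as many, mainly because it starts with much more blood.

One unit is about 450 mL. At a rough 1–2 million mononuclear cells per mL, and with about half recovered through buffy coat and Ficoll, that leaves around 0.2–0.5 billion. Drainage might collect three or four litres of the donor's blood. The perfusate dilutes it, but apheresis concentrates the cells again, so similar recovery would give roughly 1.5–4 billion.

The analyser counts dead cells too, so could the perfusate, the wait or the processing make that lead illusory? To erase it, some 80–90% of the apheresis cells would have to die while the Ficoll cells stayed healthy. Perfusion solution is made to keep cells alive, mononuclear cells generally survive a day either chilled or at room temperature, and both separations are routine and gentle. Losses should be far too small to change the ranking. Donors will vary severalfold, but seven per method should reveal a gap this large.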